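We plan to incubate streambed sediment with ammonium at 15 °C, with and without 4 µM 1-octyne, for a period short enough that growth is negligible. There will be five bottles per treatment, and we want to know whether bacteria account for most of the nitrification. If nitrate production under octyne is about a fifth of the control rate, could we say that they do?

Best answer: You are using inhibition in place of removal, so consider what leftover activity would do. It normally makes the target seem less important, as with a supposedly null fly mutant that retains some Draper receptor and conceals its role in pruning neurons. Sediment bacteria can likewise stay active under octyne, and their nitrate gets attributed to archaea.

But you only ask whether bacteria do most of the work. On the method's usual premise that this dose spares archaea, the lost four fifths is bacterial. Any escape would mean that some of the last fifth is bacterial too, which strengthens your answer. Run the comparison as planned and, given that result, report that bacteria supply at least about 80% in these incubations.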